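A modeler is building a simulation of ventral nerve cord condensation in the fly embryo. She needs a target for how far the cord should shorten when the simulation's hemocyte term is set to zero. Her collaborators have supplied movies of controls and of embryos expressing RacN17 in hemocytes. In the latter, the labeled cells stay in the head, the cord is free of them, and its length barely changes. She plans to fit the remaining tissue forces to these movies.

The hemocytes are still in the head, where they continue to secrete collagen IV. Setting a model term to zero removes the source, whereas these embryos have concentrated it at one end.

To see how this affects the fit, define fractional shortening as S = (initial length − final length)/initial length. Let controls shorten by C, and let H be the shortening lost when hemocytes are absent. The target is C − H.

Trapping adds a further loss, D. The head becomes overloaded with collagen, the gut herniates, and the cord deforms. As simple bookkeeping, S(trapped) = C − H − D, so the apparent dependence is (H + D)/C. These movies cannot separate H from D, and fitting them would make the remaining forces too weak. She needs embryos without the cells.

1. Use a serpent allele that prevents hemocyte formation. Early hemocyte-specific expression of hid is an alternative that needs its own validation. Include a GAL4-independent cord marker and a marked homolog to identify control siblings.
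2. Stain parallel collections at stages 13–14 and later, counting hemocytes everywhere, especially in the head. If possible, confirm reduced collagen IV on the cord and no anterior buildup. If cells survive, strengthen expression or report partial depletion, which probably understates H.
3. Record the frequencies of herniation, kinking and severing throughout imaging, and analyze affected embryos separately.
4. From stage 15, record tail position and length every few minutes. Compare the roughly three-hour fast phase and nine-hour slow phase at matched ages.
5. Fit to S(depleted), which estimates C − H. The dependence is then H/C = 1 − S(depleted)/S(control).

The evidence for D rests on few embryos and supplies no correction factor, but she can check it by comparing trapped and depleted embryos directly. Her hemocyte term will represent all the cells' functions, including corpse clearance.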